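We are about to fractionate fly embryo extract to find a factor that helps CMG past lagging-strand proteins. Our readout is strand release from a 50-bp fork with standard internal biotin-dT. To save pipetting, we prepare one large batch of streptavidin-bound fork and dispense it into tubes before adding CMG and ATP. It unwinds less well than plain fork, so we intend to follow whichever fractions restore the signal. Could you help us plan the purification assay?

Your batch preparation means that CMG must always load beside a bound protein. On so short a fork, that can lower output by around half, apparently by interfering with loading. You could spend months purifying a loading aid when CMG needs no help with bypass. Establish that there is something to rescue before running any columns.

First, secure the attachment. Streptavidin is stable on single strands but comes off standard biotin-dT in duplex DNA, which could masquerade as a removal activity. Substitute traptavidin or introduce a PEG4 spacer. Expose the bound duplex to free biotin without enzyme, matching the reaction's time and temperature, and reject any attachment showing substantial loss. Find saturating binding conditions by gel shift, trying 5–10 minutes initially.

Second, reorder the assembly. Keep 50 nM CMG with 5 nM plain fork and 0.1 mM ATPγS at 37°C for two hours. Only afterward should you bind excess traptavidin. Start with 2.5 mM ATP and excess biotin, allow 10 minutes at 30°C, and quench in buffer containing 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor. Resolve the unheated samples on a native gel.

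Third, validate the readout. Put the label on the modified strand so that bypass yields a protein-bound product. Verify that free biotin leaves the shifted fraction unchanged and that a leading-strand block strongly suppresses unwinding.

Fourth, compare the new order, your old order and unblocked DNA together. The loading explanation is indirect and does not hold for every fork, so let this comparison decide. If the deficit vanishes, your original screen was not measuring bypass.

Finally, look for a hidden pause by sampling over time, with single-stranded competitor added alongside ATP. If one appears, check whether the protein makes the duplex harder to melt. Fractionate only if a real deficit or delay survives, and add the fractions after loading and roadblock binding.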